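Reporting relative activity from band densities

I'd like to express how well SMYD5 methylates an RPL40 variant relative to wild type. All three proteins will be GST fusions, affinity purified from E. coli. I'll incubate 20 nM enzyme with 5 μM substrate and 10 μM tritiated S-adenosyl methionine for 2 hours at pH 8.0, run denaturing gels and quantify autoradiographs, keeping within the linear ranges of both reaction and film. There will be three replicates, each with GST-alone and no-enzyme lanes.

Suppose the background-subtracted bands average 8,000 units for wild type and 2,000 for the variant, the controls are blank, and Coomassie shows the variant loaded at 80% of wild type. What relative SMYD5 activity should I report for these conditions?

SMYD5 transfers tritiated methyl groups from S-adenosyl methionine onto its substrate, so within the linear ranges of the reaction and film, band density is proportional to the amount of methylated protein in the lane. Coomassie staining measures how much substrate that lane contains, and two nearly identical GST fusions should stain alike. Dividing one by the other therefore gives methylation per unit of substrate. The blank controls show that the labelling requires SMYD5 and is not on the GST tag.

Taking wild-type loading as 1.0, the corrected signals are 8,000 for wild type and 2,000 ÷ 0.80 = 2,500 for the variant. Their ratio is 2,500 ÷ 8,000, or 0.31.

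Report that SMYD5 methylates the variant at about 31% of the wild-type level, roughly a threefold reduction, normalised to Coomassie-stained substrate. Calculate the corrected ratio separately for each of the three replicates and give the mean and standard deviation, along with the assay conditions: 20 nM enzyme, 5 μM substrate and 10 μM cofactor for 2 hours at pH 8.0.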